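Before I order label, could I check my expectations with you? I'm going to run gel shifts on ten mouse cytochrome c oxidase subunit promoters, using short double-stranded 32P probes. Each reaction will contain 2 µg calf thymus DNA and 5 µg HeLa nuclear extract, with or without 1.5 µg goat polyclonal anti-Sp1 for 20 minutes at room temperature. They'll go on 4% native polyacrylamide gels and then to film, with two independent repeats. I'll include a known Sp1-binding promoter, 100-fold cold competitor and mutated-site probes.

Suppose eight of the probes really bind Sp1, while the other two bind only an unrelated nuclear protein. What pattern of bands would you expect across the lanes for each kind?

Your 1.5 µg of antibody is about 10 pmol, against perhaps tens of femtomoles of probe, so direct DNA binding is worth considering. However, the 2 µg of carrier exceeds the probe by roughly several thousandfold in mass and should absorb nonspecific binding. An antibody-only artefact would need unusual sequence specificity, which is unlikely, and one lane without extract would expose it.

The carrier also contains GC boxes that compete for Sp1. Good sites are rare, probably amounting to well under a picomole, so I would expect somewhat weaker bands rather than none. Your known promoter will show whether enough Sp1 remains available.

The eight Sp1 probes should resemble that control, with free probe at the bottom and a retarded complex with extract. Antibody should weaken that complex and produce a slower supershift, although it may partly block binding instead. Some bands will probably remain because HeLa Sp3 binds the same sites. Cold competitor and site mutation should largely abolish the specific complexes and supershift.

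The other two should give a shifted band that antibody leaves unchanged. Their own cold competitor should remove it if binding is sequence-specific, while mutation will do so only if it hits that protein's site. The antibody response is what distinguishes the groups.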